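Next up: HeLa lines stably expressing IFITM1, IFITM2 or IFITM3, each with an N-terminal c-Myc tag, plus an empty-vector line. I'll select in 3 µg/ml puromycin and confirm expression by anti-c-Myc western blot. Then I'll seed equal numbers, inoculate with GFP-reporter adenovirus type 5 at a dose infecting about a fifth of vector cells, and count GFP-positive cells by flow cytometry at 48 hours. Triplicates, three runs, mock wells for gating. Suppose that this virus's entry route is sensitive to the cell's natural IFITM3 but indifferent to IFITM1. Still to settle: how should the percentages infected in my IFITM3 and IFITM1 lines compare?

The comparison is between added IFITM protein and a vector line that has undergone the same selection but retains its own IFITM3. If that endogenous protein already gave maximal restriction, adding more would do little. Basal expression in unstimulated HeLa cells is generally well below the interferon-induced level, however, so there should be room for further inhibition.

The tag is another difference that does not cancel, and a western blot establishes expression without proving activity. The N-terminal region of IFITM3 carries its endosomal sorting motif, but a short c-Myc addition leaves that motif intact, and small N-terminal tags are generally compatible with restriction. Hiding the effect would require nearly complete inactivation despite overexpression, which is unlikely. Infection of a fifth of the cells is also far from saturation, so reduced entry should give a nearly proportional fall in GFP-positive cells.

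Given the stated sensitivity, the IFITM3 line should show clearly fewer infected cells than the vector line, while the IFITM1 line should stay near 20%. The size of the drop cannot be predicted from these facts, but the expected order is IFITM3 below IFITM1, with IFITM1 approximately equal to vector.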